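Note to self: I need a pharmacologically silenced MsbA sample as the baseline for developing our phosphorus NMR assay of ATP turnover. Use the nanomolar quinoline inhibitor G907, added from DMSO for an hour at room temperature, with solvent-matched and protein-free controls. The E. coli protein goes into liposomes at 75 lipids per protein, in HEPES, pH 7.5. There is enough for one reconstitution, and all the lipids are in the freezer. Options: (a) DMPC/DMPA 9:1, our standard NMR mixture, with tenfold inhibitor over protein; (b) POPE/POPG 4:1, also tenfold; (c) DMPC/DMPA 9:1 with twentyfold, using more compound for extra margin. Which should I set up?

Ten inhibitor molecules per 75 lipids is about 12 mol% if this hydrophobic compound all enters the membrane, and twenty is about 21 mol%. At NMR protein concentrations, either dose is nominally orders of magnitude above a nanomolar affinity, and tenfold already supplies several molecules per site.

Would doubling it buy any margin? Total compound is unlikely to be limiting, and the extra could precipitate or disturb the bilayer. That leaves little to recommend (c).

What could be limiting instead? G907 binds within the transmembrane region, so it must enter the bilayer and find MsbA in a receptive conformation. Nanomolar potency in one environment need not carry over to another. With only 75 lipids per protein, much of the lipid touches protein, and its properties should matter considerably.

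DMPC melts near 24 °C and DMPA near 50 °C, putting their mixture's transition in the upper twenties. At room temperature it is likely to be substantially gel-like, which can hinder partitioning and slow diffusion by orders of magnitude. Warming would address that, but the fourteen-carbon chains would then give a bilayer several ångströms thinner than the protein's native one. Incomplete inhibition is a risk either way.

POPE melts near 25 °C and POPG just below zero, so their mixture becomes fluid around the low twenties. Its chain lengths and headgroups also resemble those of the E. coli membrane. Does leaving the standard mixture cost much? Both give phospholipid background signals, and the lipids are already available.

Residual activity matters because concentrated enzyme consumes ATP quickly. At 100 µM protein, just one turnover per minute uses 6 mM in an hour. The planned controls account for DMSO and spontaneous hydrolysis, but cannot rescue a poorly inhibited preparation.

Set up (b), with the hour's incubation held at 25 °C or slightly above so that a cool room does not leave it partly gelled. Complete silencing is not guaranteed, but this gives the single reconstitution its best chance.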